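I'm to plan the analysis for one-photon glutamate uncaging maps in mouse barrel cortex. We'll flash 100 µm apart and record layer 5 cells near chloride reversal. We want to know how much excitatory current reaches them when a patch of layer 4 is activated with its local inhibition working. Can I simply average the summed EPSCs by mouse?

This stimulus drives a source and its opponents together, so some potential output may never appear. Parvalbumin interneurons spike first and probably hold back excitatory neighbors. If I wanted connectivity, that would leave me with underestimates that vary by layer, and I'd silence those interneurons with halorhodopsin.

It counts as an error, however, only if the suppressed output belongs in the answer. We're asking what gets through with inhibition working. Suppression may well occur, and it is part of that quantity.

So I'll leave the interneurons active and apply no correction. I'll sum EPSCs beginning at 3–25 ms, subtract the spontaneous contribution, average by mouse, and report drive with inhibition intact.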